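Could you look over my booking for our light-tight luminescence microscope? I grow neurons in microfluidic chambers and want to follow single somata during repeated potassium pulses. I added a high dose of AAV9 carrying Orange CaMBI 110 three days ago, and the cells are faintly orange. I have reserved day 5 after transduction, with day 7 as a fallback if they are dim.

Both bookings fall after day 4, which is late for strongly expressed Orange CaMBI 110. By day 5 it can form widespread puncta, and those cells fluoresce but barely luminesce and will not respond to your pulses.

Move the session to tomorrow, and transduce fresh chambers for your fallback. Evidence for the exact day is thin, so check fluorescence at high magnification daily, starting now. Faint, diffuse cells may need another day, whereas punctate cultures need replacing and imaging earlier. Exclude punctate somata before opening their traces, and report the fraction removed.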